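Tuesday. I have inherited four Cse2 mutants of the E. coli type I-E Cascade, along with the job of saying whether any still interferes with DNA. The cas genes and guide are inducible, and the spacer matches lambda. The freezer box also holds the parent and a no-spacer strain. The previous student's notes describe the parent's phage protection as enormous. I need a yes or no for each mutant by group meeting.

Most people would spot phage first, given that enormous effect. But weak mutants can plaque like undefended cells, presumably because repeated infection swamps partial defence. Plasmid establishment happens in one cell, so I will measure transformation.

I will induce before making three independent competent batches per strain, then electroporate empty, protospacer-plus-PAM and seed-escape plasmids. My score is log10(empty/target efficiency), minus the no-spacer score. Any reproducible drop counts, provided the escape plasmid transforms normally. The sensitivity advantage rests on little evidence, so I will run a known weak PAM through both assays.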